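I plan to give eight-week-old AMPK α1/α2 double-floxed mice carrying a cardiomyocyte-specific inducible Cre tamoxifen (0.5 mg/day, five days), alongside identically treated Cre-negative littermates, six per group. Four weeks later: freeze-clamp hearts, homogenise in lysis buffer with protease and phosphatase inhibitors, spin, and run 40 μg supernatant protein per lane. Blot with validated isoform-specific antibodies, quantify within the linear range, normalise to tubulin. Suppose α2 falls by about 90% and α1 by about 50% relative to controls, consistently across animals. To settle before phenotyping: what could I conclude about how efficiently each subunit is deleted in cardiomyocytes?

The blot measures protein from the whole heart, whereas Cre acts only in cardiomyocytes. These make up most of the heart's mass, but endothelial cells, fibroblasts, smooth muscle and immune cells also enter the lysate, with their floxed genes intact.

That matters because the isoforms are distributed differently. Cardiac α2 is concentrated in cardiomyocytes, so its signal follows those cells closely. In contrast, α1 is the minor isoform in cardiomyocytes and the main one in most non-myocytes, which can therefore supply a large share of its band.

For illustration, if non-myocytes supply 45% of control α1, a 90% loss from cardiomyocytes lowers the total by about 50%. If they supply only 10%, the same blot means a cardiomyocyte loss of about 55%. Specific antibodies, tubulin normalisation and consistency across animals cannot separate these cases. Nor can α2 stand in for α1, since different floxed loci can recombine with different efficiencies.

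To resolve this, I would blot both subunits in isolated cardiomyocytes from each genotype, checking purity with endothelial and fibroblast markers.

From the planned experiment, I could conclude that α2 protein is depleted by roughly 90% or more in cardiomyocytes. For α1, the loss is at least about half and could be nearly complete, but its deletion efficiency cannot be determined from whole-heart lysate.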